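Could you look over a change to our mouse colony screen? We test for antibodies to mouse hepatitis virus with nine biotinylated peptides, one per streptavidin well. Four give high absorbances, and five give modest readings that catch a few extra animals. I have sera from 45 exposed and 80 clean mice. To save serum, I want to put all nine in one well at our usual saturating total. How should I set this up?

Peptides sharing a well typically give less signal than a serum's best peptide alone, even with excess antigen, probably because antibodies find fewer identical neighbors, bind with one arm and wash off. Strong peptides tolerate this, but your five modest ones may stop catching those extra mice.

Start with the strong four, each at a quarter of the total. Small pools behave differently between labs, so compare yours with separate wells on the same sera, setting its own cutoff from the clean mice. Add another peptide only if detections rise at matched specificity.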